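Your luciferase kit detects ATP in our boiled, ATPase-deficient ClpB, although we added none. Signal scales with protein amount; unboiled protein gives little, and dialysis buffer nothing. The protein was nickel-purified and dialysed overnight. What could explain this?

The likeliest explanation is ATP that copurified with your ClpB from the cells. Hydrolysis-deficient mutants, particularly Walker B mutants, can hold ATP tightly enough to carry it through nickel purification and dialysis. Bound ATP is hidden from luciferase until boiling releases it, which fits all your observations.

To confirm, boil a known amount, spin out the precipitate and read the supernatant against ATP standards boiled in the same buffer. Spike one sample with ATP to check recovery. Treat another with apyrase, or hexokinase and glucose, which should abolish the signal. ClpB has two nucleotide sites per subunit, so expect up to two ATP per monomer. The assay won't see ADP, so use HPLC if you need total occupancy. An A260/A280 well above 0.6, read against the dialysis buffer, is a quick supporting clue, although nucleic acid raises it too. Check each construct separately, since identically purified proteins can retain different amounts.

If you need nucleotide-free protein, you can dialyse further against fresh buffer and see whether the ratio falls towards 0.6, but that may not be enough for this mutant. If it stays high, try 5 to 10 mM EDTA without magnesium in about 0.5 M KCl, which weakens binding and favours hexamer dissociation, then gel filter in that buffer. If ATP remains, try activated charcoal, accepting some protein loss. Repeat the boiling assay afterwards, since absorbance alone can't prove removal, and check that hexamers reform with MgATP. Until then, treat this prep as at least partly ATP-loaded in any binding experiments, including controls without added ATP.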